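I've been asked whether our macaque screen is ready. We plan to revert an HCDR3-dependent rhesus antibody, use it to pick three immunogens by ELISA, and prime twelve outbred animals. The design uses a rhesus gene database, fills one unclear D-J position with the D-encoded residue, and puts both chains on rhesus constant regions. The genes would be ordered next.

That filled position takes a guess about one animal's past and applies it to twelve others. Anything rebuilt with random edits in every individual can have a commonest form that its template doesn't predict.

These monkeys will trim D and add nucleotides for themselves, so a third residue could predominate. I might then choose immunogens for a receptor they rarely make. I can't say which way binding would shift, and the thin evidence is human, so this needs checking.

I'll hold the order until I know what is common in the species we're priming. I need deep heavy-chain repertoires from several unimmunised macaques, searched for this D-J junction with the spacing preserved and the unclear position free. Each clonotype gets one vote per animal. I'll report a near tie as uncertain, and otherwise order the residue that leads across animals.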